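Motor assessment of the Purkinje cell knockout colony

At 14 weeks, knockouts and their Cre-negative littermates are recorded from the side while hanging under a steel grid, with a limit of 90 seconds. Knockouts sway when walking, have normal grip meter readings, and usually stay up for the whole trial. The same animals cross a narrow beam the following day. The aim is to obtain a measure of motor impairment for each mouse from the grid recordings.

Normal grip strength in a swaying mouse means that fall time will probably miss the deficit. Such animals tend to cling with all four paws, while healthy littermates climb freely and let their hindquarters swing.

1. Code the files so that genotype cannot influence the scorer.
2. Tally each time the hindpaws come away while the forepaws hold. Provisionally treat higher tallies as better, since calling them failures could make the littermates look impaired.
3. Log clear misses and grip loss causing an immediate fall elsewhere, because these are errors. Keep forelimb releases apart too, as their meaning is uncertain.
4. Record how often and how long each mouse stays still, with more indicating impairment. Pilot a one-second minimum and then fix it, because a three-second rule could lose many stops.
5. Note latency and the number reaching 90 seconds. If hang times differ, divide scores by them to allow for unequal opportunity.
6. Calculate Spearman correlations with beam slips within each genotype, since this interpretation rests on little evidence. Reconsider it if frequent releasers slip more or fall early.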